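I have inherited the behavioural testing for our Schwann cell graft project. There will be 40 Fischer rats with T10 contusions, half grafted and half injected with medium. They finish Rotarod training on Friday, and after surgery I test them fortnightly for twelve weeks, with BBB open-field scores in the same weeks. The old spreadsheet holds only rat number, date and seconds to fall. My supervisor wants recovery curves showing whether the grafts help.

What would a zero in that spreadsheet tell me? The rat might have fought to stay up and failed, or it might never have bothered. Passing training does not rule out the second, and I should be ready for a third to a half behaving that way, though our rate may differ. If a third refuse in each arm and I enter zeros, I lose a third of the graft effect and probably add noise. I cannot just discard zeros afterwards, because the worst-affected rats would go too.

So the essential thing is a separate record of trying, with the rules settled before Friday. These rats keep their forelimb function, so I will count forepaw grasping plus effort to remain on as an attempt. That would not work for cervical lesions.

I will stay blind to treatment, film everything, and write down grasp and effort before reading the timer. A rat that tries but cannot hold itself up gets "inability" and 0 s. One that tries and falls later gets its time. One that jumps, releases without effort or never grasps gets a rest and at most two retries, plus checks for pain, illness and cage-lid grip. If it still makes no attempt, I enter "refusal" and no time.

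My new columns are grasp, hindlimb stepping, outcome, retries, latency, weight and BBB score. Session means will use attempted trials, inability zeros included, and sessions without any will be missing.

I will tabulate refusals by arm and week. Worse-injured rats might refuse more, so I will also run a version with refusals set to zero and report whether the answer holds.

My criterion is unvalidated, so a blinded colleague should recode the films. I will revisit zeros in rats with weight-supported stepping and check late dips against growth. I also need to ask whether 40 rats allows for refusals. BBB stays primary unless a pilot shows good participation, and I will not promise that cleaner coding uncovers a benefit.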